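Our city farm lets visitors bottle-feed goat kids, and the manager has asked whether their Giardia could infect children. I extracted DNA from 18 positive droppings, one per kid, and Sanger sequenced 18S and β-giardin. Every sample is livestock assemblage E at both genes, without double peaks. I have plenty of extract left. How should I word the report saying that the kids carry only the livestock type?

Hold that sentence. You have shown that E is present, but zoonotic status is undetermined in all 18 kids. A PCR given mixed Giardia DNA may copy mainly one assemblage and produce a spotless trace. Because 18S and β-giardin assays can both overlook B, their agreement does not exclude it.

Use the spare extract to sequence glutamate dehydrogenase from every kid, ideally adding PCRs specific for A and B. The evidence for which locus misses what is limited and may not carry over from pets to goats. Check by adding small proportions of known A or B DNA to E DNA and seeing which assays recover them.

Then list every assemblage found in each animal. Two E results and one reproducible B mean a probable mixture, so that kid counts as a carrier. Write "none detected" only when assays capable of exposing both A and B have succeeded on that sample. If they fail, the kid stays undetermined.

Give the manager a minimum carrier count and the unresolved count, explaining that A or B indicates potential for human infection without demonstrating spread.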